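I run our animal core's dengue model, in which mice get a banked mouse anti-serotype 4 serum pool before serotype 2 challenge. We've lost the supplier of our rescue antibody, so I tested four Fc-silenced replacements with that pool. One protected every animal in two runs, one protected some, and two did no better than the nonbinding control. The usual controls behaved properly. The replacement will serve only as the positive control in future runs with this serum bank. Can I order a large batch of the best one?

Yes, go ahead. Selection against mouse serum becomes misleading when the antibody is meant for patients. Their enhancing antibodies have different specificities, so a candidate that loses to the mouse repertoire may still be useful, and you would test human sera before dropping it. Your antibody's whole job is to rescue mice given the very pool you tested. You have therefore measured the property you need, and human serum would not change the choice.

Order the antibody that protected consistently, specifying the same Fc modification and formulation. When it arrives, check concentration, aggregation, endotoxin and antigen binding as you would for any new lot. Include it in your next scheduled run at the dose and timing you already used, alongside retained material if you have some.

Accept the batch if its recipients and the nonimmune-serum group survive while the nonbinding group reaches humane endpoints. Then freeze single-use aliquots and note which serum bank it was qualified with. The other three need no further testing for this purpose.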